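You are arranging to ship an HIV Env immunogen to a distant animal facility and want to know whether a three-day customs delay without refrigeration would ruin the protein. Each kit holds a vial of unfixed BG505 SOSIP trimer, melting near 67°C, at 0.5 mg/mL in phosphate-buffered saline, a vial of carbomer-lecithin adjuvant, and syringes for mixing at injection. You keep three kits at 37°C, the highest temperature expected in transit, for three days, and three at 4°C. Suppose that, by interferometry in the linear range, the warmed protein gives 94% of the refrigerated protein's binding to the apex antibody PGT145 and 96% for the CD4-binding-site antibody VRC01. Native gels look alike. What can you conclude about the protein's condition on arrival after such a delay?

The test holds the protein at the highest expected temperature for the whole delay, so it should be at least as demanding thermally as the shipment. A melting point near 67°C puts 37°C well below global unfolding, but that alone would not satisfy me, because an unfixed trimer could slowly open, dissociate or aggregate without melting.

The binding results address those possibilities. VRC01 by itself would be weak reassurance, since it also binds monomeric gp120. PGT145 needs a properly assembled, closed apex, so substantial opening or dissociation should reduce its signal. It retains 94%, close to the 96% for VRC01, which gives no real sign of selective damage to the apex. Differences that small could be assay variation or a slight loss of material.

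Could the measurement conceal a larger loss? A saturated sensor could, but these readings are in the linear range. Aggregates might distort an interferometry signal, but the native gels look alike, and it would take an awkward coincidence for aggregation to compensate almost exactly for lost binding to both antibodies. Minor chemical changes or some exposure of non-neutralizing epitopes could go unseen, but they would hardly amount to ruined protein.

I also wonder about the adjuvant, since an acidic polymer and lipid could affect the trimer during prolonged warm contact. Here, however, they sit in a separate vial until injection. The protein travels in saline buffer, just as it was tested, so that interaction cannot occur in transit. Whether the adjuvant itself tolerates heat is a separate matter that these measurements do not address, and they are not a direct test of immunogenicity either.

I conclude that the protein should arrive essentially intact, with its native trimeric structure and these two epitopes largely preserved, after three days at up to 37°C. I would ship it as planned, with a temperature logger in the box to confirm that the journey stayed within the tested conditions. I am quite confident that a delay of this kind would not ruin it.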